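Glance at a coral fragment in the solvent dimethylformamide, alive, well coloured and photosynthesising, and you might pronounce it unstressed. You could be wrong. For reasons nobody knows, Montipora digitata can eject its digestive filaments at doses that leave all those measures normal.

You could misjudge a bacterial surface protein just as easily by watching cells settle. To sink as clumps, suspended cells must first meet, so a protein that holds them together only once they are packed looks useless. The mechanisms needn't be related, but both tests demand more than the property we asked about.

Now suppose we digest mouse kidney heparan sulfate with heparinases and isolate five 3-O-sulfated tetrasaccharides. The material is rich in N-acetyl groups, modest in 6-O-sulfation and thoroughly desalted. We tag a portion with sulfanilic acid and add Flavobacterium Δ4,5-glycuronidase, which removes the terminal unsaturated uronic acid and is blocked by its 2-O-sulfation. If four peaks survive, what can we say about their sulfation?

Once again, we would be classifying things by an event that failed to occur, and anything that misses a second requirement lands among the negatives. The free 2-OH is our stress or our stickiness. Cleavage is our bleaching or our settling, and it also requires the enzyme to accept the rest of the molecule. Calling all four sulfated could therefore be an overcount.

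In heparin, 3-O-sulfated tetrasaccharides often resist this enzyme despite a free 2-OH, probably in part because it prefers a 6-O-sulfated glucosamine next door. For kidney material that is a suspicion, but enough to leave our four unassigned.

To settle it, dilute 100 µL of tagged sample three- to fivefold in 5 mM sodium phosphate, pH 7.0, and give it 20 milliunits of Δ4,5 2-O-sulfatase for 24 hours at room temperature. A sulfated peak should yield a product 79.96 Da lighter, with a different retention time. Then compare untagged material with known compounds: the sulfate should lower the absorbance maximum near 232 nm by about 2 nm. Assign the position when both agree.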